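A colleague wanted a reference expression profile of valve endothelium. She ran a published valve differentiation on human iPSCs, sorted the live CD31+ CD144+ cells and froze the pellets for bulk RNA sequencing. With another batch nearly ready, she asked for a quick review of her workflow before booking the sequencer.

Her gate also admits vascular endothelium, which even valve protocols produce, so those pellets will overstate vascular genes and dilute endocardial ones. She should split the next batch's live CD144+ cells, collecting LEPR+ CLDN5− cells as endocardium, valve included, and setting aside the vascular CLDN5+ cells. Both antibodies must recognize extracellular epitopes. NPR3 cannot replace LEPR, because it marks chamber endocardium and misses valve endothelium. This sort has had little testing, so she should pilot it, compare the fractions by qPCR and call the product endocardial-enriched.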